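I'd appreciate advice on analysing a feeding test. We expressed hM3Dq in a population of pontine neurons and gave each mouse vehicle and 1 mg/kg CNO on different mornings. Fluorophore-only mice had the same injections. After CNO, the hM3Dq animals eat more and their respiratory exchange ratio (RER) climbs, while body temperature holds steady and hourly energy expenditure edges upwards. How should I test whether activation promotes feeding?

Your existing design will do. A dose of 1 mg/kg causes trouble when it drives neurons so strongly that mice cool and spend less energy, letting a torpor-like state pass for appetite suppression. Your animals stay warm, maintain expenditure and eat more, so that explanation does not apply and you need not titrate downwards.

Calculate each mouse's intake after CNO minus its intake after vehicle, then compare those differences between groups with Welch's t-test. Report the dose, effect and confidence interval, noting that the extra food could explain the higher RER.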